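A hasty reader would call it pointless to add antibodies to brain tissue that a protease has already digested. Yet in expansion microscopy, where digested specimens are swollen in a gel, restaining can brighten the image considerably. Possibly some binding sites survive and become easier to reach. More generally, wrecking a specimen need not remove the little that detection requires.

**Exercise**

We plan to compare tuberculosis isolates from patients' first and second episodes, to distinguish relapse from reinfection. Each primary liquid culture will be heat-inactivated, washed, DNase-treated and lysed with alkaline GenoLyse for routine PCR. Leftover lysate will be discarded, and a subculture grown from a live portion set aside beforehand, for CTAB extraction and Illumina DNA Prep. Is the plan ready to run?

**Solution**

The plan throws away treated material without asking whether it is still readable, and such untested losses tend to be overestimated. Alkali corresponds to the protease, and DNA fit for tagmentation to the remaining binding sites. We would probably spend weeks regrowing genomes that we already had. The resemblance supplies no mechanism, however, and the remedy here is purification, with nothing to restain.

Although alkali separates strands, purified GenoLyse extracts can sequence about as well as CTAB extracts. Pilot this first. Extend the 95°C step to ten minutes, spin, and mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol. Chill for an hour at −20°C, pellet, wash, dry, dissolve in 20 µL of water and bead-clean.

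Test any substitute reagent afresh, since Xpert buffer gives high measured yields but failed libraries. A 600 bp mycobacterial PCR exposes that problem. Let mapping and depth decide whether to drop the subculture.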